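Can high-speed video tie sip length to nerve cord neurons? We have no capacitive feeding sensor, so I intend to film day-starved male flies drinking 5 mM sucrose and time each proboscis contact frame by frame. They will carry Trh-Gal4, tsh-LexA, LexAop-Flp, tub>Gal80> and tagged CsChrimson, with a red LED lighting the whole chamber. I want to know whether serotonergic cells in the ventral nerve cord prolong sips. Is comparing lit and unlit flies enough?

That comparison tells you whether activation changes sips, but it cannot place the effect in the ventral nerve cord (VNC). Your flip-out leaves expression in a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons of the brain. The LED reaches them too, whatever instrument times the sips.

Activating this line lengthens sips under your feeding conditions, whereas activating all Trh-Gal4 cells, or the brain portion, shortens them. That reversal does not clear the brain, since a few cells can oppose the larger population. The SEL cells sit in a position like that of sugar-responsive neurons, although the idea that they promote feeding here has not been tested.

I would proceed in this order.

1. Dissect brains and cords from several flies of exactly the genotype you will film, and image the CsChrimson tag.

2. At the same settings, image the full Trh-Gal4 driver to show that you can detect brain cells, and siblings without the effector to show background.

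3. List every group of labeled cell bodies. A line earns "VNC-restricted within detection limits" only if its brain has none while the positive control shows them clearly. With yours, expect SEL and PLP cells. The images show their presence and say nothing about their role in sipping.

4. If you need a location, try blocking the remaining brain expression. Image again to confirm that it is gone and that cord expression is unchanged.

5. Film those flies, starved, alongside the original intersection, giving each genotype its own unlit controls.

6. If the lengthening keeps its full size, pursue the VNC. If it weakens or vanishes while the original line still responds, pursue the SEL and PLP cells as well.

Go ahead with the filming, and until you have that separation, report the effect as that of the VNC, SEL and PLP neurons together.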